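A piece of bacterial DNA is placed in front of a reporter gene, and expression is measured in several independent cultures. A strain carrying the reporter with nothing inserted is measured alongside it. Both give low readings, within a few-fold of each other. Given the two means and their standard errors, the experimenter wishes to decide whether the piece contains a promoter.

Compare the fragment with a copy of itself whose promoters have been inactivated by point mutation. The reason follows from what each reading contains.

The empty reporter gives N = B₀, the background of that construct. The fusion gives I = B₁ + P, where P is promoter activity and B₁ is the background with the insert present. Inserted DNA could block read-through, break a cryptic junction promoter, or change message stability or translation, so B₁ need not equal B₀. Therefore:

I − N = P + (B₁ − B₀).

If insertion removes as much signal as the promoter supplies, this difference is zero. Averaging more cultures shrinks random error but leaves the bracketed term untouched. A point mutant keeps nearly everything about the insert, so it gives M ≈ B₁, and hence I − M ≈ P.

To obtain M and use it:

1. Find candidate −10 elements on both strands, ideally from mapped start sites.
2. Make one substitution in each, leaving length, junctions and regulator sites alone. For sigma-70, use A to T at −11 or T to A at −7. Other sigma factors need other changes, and a shared element may serve two divergent promoters.
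3. Where several promoters face the reporter, mutate them singly and all together. Only the complete mutant gives M, since silencing one can release its neighbor from interference.
4. Measure every construct, including the empty reporter, together in the same host and medium.
5. Compute I − M, with standard error √(SE_I² + SE_M²) for independent cultures.
6. Check that the expected transcript appears in vitro and vanishes on mutation, allowing for faint products.

A reproducibly positive difference indicates activity even when I equals N. No decrease means only that the tested elements showed none under these conditions. Without M or transcript evidence, P is unresolved. Evidence on the size and sign of B₁ − B₀ is thin, so estimate it for each fragment as M − N.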